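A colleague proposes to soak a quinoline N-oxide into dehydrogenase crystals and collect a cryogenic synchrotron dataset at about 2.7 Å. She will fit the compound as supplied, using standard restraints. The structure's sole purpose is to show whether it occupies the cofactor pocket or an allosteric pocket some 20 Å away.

Her plan is adequate. Quinoline N-oxides can appear in crystal structures with the oxygen on a ring carbon, and that matters when someone interprets the oxygen's contacts or uses them to explain potency. She is asking only which of two distant pockets is filled. The density for the whole ring system answers that, and shifting one atom by about 2.5 Å cannot alter the answer. She needs no isomer comparison or additional experiment. She should find the ligand in the usual difference map, model the supplied compound and report the occupied pocket.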